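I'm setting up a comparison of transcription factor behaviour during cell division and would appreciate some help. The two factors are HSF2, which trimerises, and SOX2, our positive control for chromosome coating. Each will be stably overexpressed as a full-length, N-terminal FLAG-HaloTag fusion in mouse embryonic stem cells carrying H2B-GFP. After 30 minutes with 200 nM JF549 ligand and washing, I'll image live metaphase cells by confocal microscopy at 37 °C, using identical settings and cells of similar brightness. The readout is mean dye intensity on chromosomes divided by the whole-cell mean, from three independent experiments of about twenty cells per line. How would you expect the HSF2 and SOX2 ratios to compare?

The detail that stands out is that HSF2's DNA-binding domain lies near its N terminus, next to your roughly 33 kDa HaloTag, and a trimer could carry three tags. Could that weaken binding enough to create a difference from SOX2? The tag would have to obstruct DNA contact or assembly. HaloTag is monomeric, trimerisation uses a separate coiled-coil region, and HSFs generally tolerate terminal fusions, so I would not expect it to determine the outcome. Imaging live also avoids the fixation artefact that can make chromosome-associated factors look excluded.

What mainly sets your ratio is the fraction of each protein associated with chromatin at any moment. For an overexpressed factor, this is dominated by brief, largely nonspecific contacts across the chromosomes. SOX2 is well suited to these because its basic HMG domain binds the minor groove and can engage nucleosomal DNA. HSF2 gains its affinity through cooperative recognition of adjacent, inverted nGAAn repeats, preferably in accessible chromatin. Trimerisation strengthens binding at those elements, but it does not necessarily produce coating, and the elements are too few to hold much of an overexpressed pool.

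I would therefore expect SOX2 to give the higher ratio, clearly above 1, with dye visibly following H2B-GFP on the metaphase plate. HSF2 should be near 1 or somewhat below it, appearing diffuse or mildly excluded because condensed chromatin occupies part of the volume. I am more confident of that ordering than of the exact HSF2 value.

Your matched brightness and settings make this a fair comparison, and three experiments of about twenty cells should resolve a clear difference. Draw chromosome masks from H2B-GFP, subtract background, and use the experiment means as your replicates. A low HSF2 ratio would mean that it does little bulk coating, which is fully compatible with its remaining bound at particular promoters during mitosis.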